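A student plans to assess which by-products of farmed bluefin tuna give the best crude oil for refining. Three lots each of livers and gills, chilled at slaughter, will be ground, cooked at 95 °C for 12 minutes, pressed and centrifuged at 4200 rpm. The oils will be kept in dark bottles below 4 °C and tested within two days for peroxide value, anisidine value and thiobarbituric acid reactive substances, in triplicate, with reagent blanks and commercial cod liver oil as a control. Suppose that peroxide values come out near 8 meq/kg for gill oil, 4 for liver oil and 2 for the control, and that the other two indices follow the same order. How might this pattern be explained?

The gill oil is more oxidized than the liver oil, most likely because gills bring a small amount of highly unsaturated lipid into contact with plentiful oxidation catalysts and relatively little antioxidant. On oxidative quality, liver is the better starting material for refining.

Gills are full of blood and have a very large surface exposed to oxygen. Grinding releases haemoglobin, which breaks down lipid hydroperoxides into radicals that start new oxidation chains. Gill tissue also contains lipoxygenase, which can attack polyunsaturated fatty acids until cooking inactivates it. Liver contains iron too, but it generally holds more oil, which dilutes the catalysts, and it stores protective tocopherol. The commercial oil is probably lowest because refining removes peroxides, aldehydes and metals, and antioxidants are often added.

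The agreement among the indices strengthens this reading. Peroxide value measures primary products, and can fall in badly oxidized oil as those products decompose. Anisidine value and thiobarbituric acid reactive substances measure the resulting aldehydes. Because these are also lower in liver oil, its lower peroxide value reflects less oxidation overall.

Could cooking at 95 °C have created the pattern? It probably contributes some oxidation, but both tissues receive the same short treatment, and the aim is to compare the oils that this process yields. If gill lipid suffers more during cooking, that is a real disadvantage of gills as a raw material. Up to two days of cold, dark storage should add little.

Provided that the order holds across the three lots, the student should favour liver oil. It has half the peroxide value of gill oil and fewer aldehydes, so it should need less intensive bleaching and deodorization.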